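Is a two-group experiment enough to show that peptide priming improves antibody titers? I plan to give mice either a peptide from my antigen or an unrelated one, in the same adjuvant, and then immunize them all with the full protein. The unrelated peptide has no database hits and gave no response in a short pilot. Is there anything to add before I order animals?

Add an adjuvant-only group, run concurrently with identical protein immunizations. An unrelated peptide can pass both your checks and still lower the eventual titer around threefold, making an inactive test peptide look effective. Evidence on this is thin, so find out whether yours does it.

Compare all three groups' log10 titers using ANOVA with Tukey intervals. Claim improvement only if your peptide beats both other groups. If it tracks adjuvant alone and the unrelated group falls below them, your control suppressed the response. With wide intervals, you can't yet tell.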